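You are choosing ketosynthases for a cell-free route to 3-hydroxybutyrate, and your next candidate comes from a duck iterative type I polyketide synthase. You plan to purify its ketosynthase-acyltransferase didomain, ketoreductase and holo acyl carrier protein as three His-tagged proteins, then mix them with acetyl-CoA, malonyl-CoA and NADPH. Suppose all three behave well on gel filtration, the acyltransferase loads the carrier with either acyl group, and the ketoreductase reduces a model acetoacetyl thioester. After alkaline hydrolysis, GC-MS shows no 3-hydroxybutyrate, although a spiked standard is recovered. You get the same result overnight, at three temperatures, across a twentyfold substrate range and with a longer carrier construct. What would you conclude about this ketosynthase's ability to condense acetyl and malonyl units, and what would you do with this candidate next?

To make 3-hydroxybutyrate, the carrier must deliver an acetyl group to the ketosynthase, return with malonyl for condensation, and then take the acetoacetyl product to the ketoreductase. Your assay reports only the completion of that whole journey.

Several explanations for failure look weak. Good gel filtration argues against gross aggregation, although it cannot certify an active site. Successful loading shows that the acyltransferase works and the carrier has its arm. Recovery of the spike argues against losing the product during analysis. The overnight incubation, temperatures and substrate range make a simple problem with conditions unlikely, while the longer carrier makes a badly chosen boundary less plausible.

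Now ask what every attempt shared. In each, a protein that normally works as one chain was divided into three. A tethered carrier is held at high local concentration beside its partners, so it may need very little affinity for them. Once cut loose, it may seldom dock productively. Adding more acyl-CoA would not repair that, and neither would lengthening a carrier that remains detached.

Do the controls exclude this? Loading tests the carrier's encounter with the acyltransferase, which uses a different docking site from the ketosynthase. Reduction of a model thioester does not show reduction of a carrier-bound intermediate. Two essential encounters therefore remain untested. The enzyme might truly prefer another starter, or extend the chain beyond four carbons, but the missing product cannot distinguish those possibilities from failure caused by separation.

I would conclude that this three-protein system makes no detectable 3-hydroxybutyrate, while the ketosynthase's ability to condense acetyl and malonyl remains unresolved. Keep the candidate for one decisive test, expressing the intact synthase with its native linkers and supplying the same substrates. Use labelled acetyl-CoA and examine the hydrolysed products by LC-MS, so that longer or further processed chains also count as evidence of condensation. Include a catalytic cysteine mutant to establish background. I am confident that rejecting the ketosynthase now would be premature, but only moderately hopeful that restoring the connections will reveal activity.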